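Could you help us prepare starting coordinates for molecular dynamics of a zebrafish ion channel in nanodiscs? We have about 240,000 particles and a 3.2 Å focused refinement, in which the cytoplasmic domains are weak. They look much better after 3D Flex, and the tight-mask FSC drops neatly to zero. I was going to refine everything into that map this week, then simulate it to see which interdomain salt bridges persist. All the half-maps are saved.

Your simulations will inherit any side chains fitted to noise, so start by plotting both jobs' FSCs from unfiltered half-maps, unmasked, through Nyquist. Tight masking can conceal solvent correlation introduced by the shared deformation model.

If 3D Flex alone shows a late bump or plateau, suspect overfitting. Use it only to dock the cytoplasmic domains with restraints, filtered to their local resolution, provided that is clearly coarser than the onset. Refine the entire channel against your focused map with reference restraints. Treat unresolved salt bridges as hypotheses, and simulate several starting rotamers.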